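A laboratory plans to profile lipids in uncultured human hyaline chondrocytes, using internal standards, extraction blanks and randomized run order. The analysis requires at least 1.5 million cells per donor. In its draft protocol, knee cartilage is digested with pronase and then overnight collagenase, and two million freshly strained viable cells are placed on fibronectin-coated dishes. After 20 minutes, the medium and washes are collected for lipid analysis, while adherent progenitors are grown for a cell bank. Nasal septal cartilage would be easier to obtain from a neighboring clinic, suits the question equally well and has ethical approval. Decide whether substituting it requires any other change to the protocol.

The only cell count in this protocol is the two million going onto fibronectin. The lipid sample is whatever comes back off, so it meets the requirement only if attachment and handling together remove no more than a quarter of the cells.

Much of the substitution is straightforward. Septal cartilage is hyaline, and its suitability and approval are settled. Pronase and collagenase act on the same general kind of matrix, and a different yield per gram would alter the tissue needed without altering the counted input. Internal standards, blanks and randomization apply equally well, although none can make up for missing cells.

The dish is where the source could matter. The protocol calls the attached cells progenitors, but fibronectin retains any cell that binds it firmly within 20 minutes. With knee cartilage, the method relies on those cells being a small minority. That proportion depends on integrin abundance and activity after digestion, which the label hyaline does not guarantee. Nasal chondrocytes differ in developmental origin and mechanical environment, and any residual perichondrium would add readily adherent cells. If, for illustration, 40 percent attached, only 1.2 million would remain before washing losses. The bank would look flourishing while the lipid sample fell short. That outcome is not certain, and findings on nasal cell attachment vary between laboratories, but the margin is too narrow to assume it away.

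One could measure nasal attachment and scale up the input, but that may demand more tissue, and recovery could still vary among donors. The stated aim is to profile uncultured chondrocytes, with no requirement that progenitors be removed, so the analytical cells need not visit the dish at all. Sampling earlier leaves the native progenitor share in the profile, which should be described accordingly, and avoids selectively losing ordinary chondrocytes that happen to adhere quickly.

Use the nasal cartilage, with one change in order. Reserve about 1.7 million freshly strained cells from every donor for washing and lipid extraction, which allows for modest handling loss, and put only the remainder of the digest on fibronectin, since the bank can be expanded afterward.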